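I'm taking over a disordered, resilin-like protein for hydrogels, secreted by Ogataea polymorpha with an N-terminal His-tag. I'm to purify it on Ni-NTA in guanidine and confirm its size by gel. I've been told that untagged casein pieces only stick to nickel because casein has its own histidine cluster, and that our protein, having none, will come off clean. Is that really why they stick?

That explanation is only a possibility. Tagless fragments of Pichia-secreted κ-casein do copurify, even in 6 M guanidine with 25 mM imidazole washes. A histidine cluster might hold them, or disulfides might link them to tagged pieces, but neither has been demonstrated. Having no cluster therefore gives me no grounds to skip checking our material.

The gel can't settle it either, since O-mannosylation can make a shortened, yeast-secreted disordered chain look larger than the complete sequence would predict.

I'll blot reduced eluate with anti-His and with an antibody to our protein, loading a similar amount of tagged control alongside. Any band that shows the protein without the tag is a suspected fragment, and I'll have it sequenced. A band that shows both still needs evidence for its C-terminus. For that I'll make a version with the tag moved to the C-terminus, then sequence the starts of its major bands, the highest included. I'll approve a band as full length for the hydrogel work once it has both the correct start and that terminal tag.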